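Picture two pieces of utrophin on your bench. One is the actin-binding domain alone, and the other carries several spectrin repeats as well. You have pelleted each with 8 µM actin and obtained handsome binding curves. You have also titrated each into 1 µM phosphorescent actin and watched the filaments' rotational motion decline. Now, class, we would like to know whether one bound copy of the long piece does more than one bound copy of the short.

Most people would calculate occupancy from the fitted Kd and Bmax, but those apparent constants needn't survive dilution of the actin. If the short piece binds half what you calculate, it looks half as effective as it is. Depletion correction won't rescue you, since ignoring depletion errs in the opposite direction. Nor will checking the long piece, because relatives can behave differently. We don't know how common this is, so find out for your proteins. Pellet both at 1 µM actin, in larger volumes, under exactly the cuvette's conditions, throughout the titration. Then compare motion at equal measured occupancy.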